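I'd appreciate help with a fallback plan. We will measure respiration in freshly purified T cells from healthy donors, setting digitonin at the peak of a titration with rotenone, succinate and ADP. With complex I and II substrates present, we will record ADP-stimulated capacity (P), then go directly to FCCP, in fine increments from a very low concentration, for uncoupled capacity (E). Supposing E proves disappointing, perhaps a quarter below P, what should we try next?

The usual suspect would be FCCP overshoot, but fine increments from a low start make it unlikely that you would skip the maximum.

I would turn to the condition that you optimise on one endpoint and then leave in place for another. Such an optimisation rewards whatever raises the first endpoint, and is blind to any cost that appears only in the second.

For you, that condition is the digitonin dose, and the cost could be to E. Electron transfer cannot truly have less capacity than it displayed minutes earlier, so your supposed result would point to the assay. Taken at face value, it would give healthy T cells a defect that they don't have.

In unfractionated PBMCs, the titration you describe is biphasic, and the dose producing the highest rate is high enough to force E under P. The evidence comes from one laboratory and the mechanism is unresolved. T cells make up much of that mixture, so I would suspect the same in yours and test it directly.

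Set up separate chambers at your peak dose and four lower ones, with at least 5 million cells/mL and your usual delay after collection. Allow about 15 minutes with digitonin, pyruvate and malate, then complete the protocol, correcting both rates for the residual after rotenone and antimycin A.

If digitonin is responsible, E should recover as the dose comes down, and P may too if the excess was large. Go too low and P should drop, because ADP no longer reaches every cell. Adopt the dose that keeps both high and brings them closest, accepting E somewhat above P if more digitonin brings no gain in P.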